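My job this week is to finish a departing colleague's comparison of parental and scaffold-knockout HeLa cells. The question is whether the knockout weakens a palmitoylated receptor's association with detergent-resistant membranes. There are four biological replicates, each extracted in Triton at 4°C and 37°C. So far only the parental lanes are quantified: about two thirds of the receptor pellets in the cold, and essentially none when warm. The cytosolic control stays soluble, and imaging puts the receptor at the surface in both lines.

Extraction data reveal strength of association only where the protein is partway between staying put and dissolving. When everything pellets in the cold and everything dissolves in the warm, two quite different lines can look alike. In that position I would try temperatures around 20°C on the parental cells, looking for the start of release, and make my comparison there.

Do I need that here? A third of the parental receptor is already soluble at 4°C. The cold measurement is well off its ceiling, with both bands measurable and plenty of pellet left to lose. If the knockout loosens the receptor, these samples have room to show it. A warmer extraction would just use up some of that room.

So I'll finish the analysis as designed. I'll measure the knockout bands, remove background, work out pellet over soluble for each replicate, and compare the lines at 4°C by Welch's t-test. The warm lanes remain my check against aggregation or cytoskeletal binding. Whatever comes out, I'll describe it as detergent resistance and leave the mechanism open.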